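Dear student,

The immune receptor Siglec-1 grips sugars on its own cell, and this hides it from one tightly binding antibody. Trim the sugars away with an enzyme and staining rises, as though the cell had made more receptor. A different antibody shows little change.

Lipid-anchored proteins offer another example. Biochemists recognise them by their movement into a detergent layer, but aggregated ones partly stay in the water, probably because the lipid is tucked inside the clumps. In each case, something present goes uncounted when the assay cannot get at it. Now for your proposal.

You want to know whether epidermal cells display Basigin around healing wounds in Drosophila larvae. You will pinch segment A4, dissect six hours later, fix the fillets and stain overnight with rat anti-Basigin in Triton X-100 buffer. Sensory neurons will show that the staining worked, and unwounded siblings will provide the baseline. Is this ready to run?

You too are judging presence through one recognition site, after a treatment that could obstruct it. Your fixative might conceal Basigin as the sugars conceal Siglec-1, and you would conclude that healing epidermis has none.

We don't know whether that is the mechanism, but we do know that fixing first loses the normal epidermal signal while neurons and neuromuscular junctions still stain. Your control would therefore pass a failed experiment.

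The sugars can be removed afterwards, whereas your remedy is to get the antibody there first. Give unfixed fillets 15 minutes at room temperature in primary, at 1:100 in saline without detergent. Rinse three times in PBS and fix for 18 minutes in 4% paraformaldehyde. Include wounded no-primary controls. From then on use Tween-20, which this antibody reportedly needs in place of Triton. Please make both changes, because swapping detergent alone won't recover the epidermis.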